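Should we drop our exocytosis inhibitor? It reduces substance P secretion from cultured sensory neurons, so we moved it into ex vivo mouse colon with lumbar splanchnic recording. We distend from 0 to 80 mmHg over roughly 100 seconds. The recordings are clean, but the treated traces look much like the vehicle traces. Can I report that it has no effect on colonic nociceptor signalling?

**Best answer:** Not yet. Your stimulus probably releases too little substance P for inhibition to show. Prolonged, high-pressure distension recruits a peptide component worth about a third of the response.

Filling at 1 mL/h, record two 0-40 mmHg references. Apply inhibitor or vehicle in separate colons, then keep it present during one 0-120 mmHg ramp lasting about ten minutes. Divide firing above rest by the second reference's peak increase, and compare curve areas. Evidence for this approach is limited, so include 10 µM aprepitant. Unless that NK1 antagonist lowers firing, a negative result remains uninformative.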